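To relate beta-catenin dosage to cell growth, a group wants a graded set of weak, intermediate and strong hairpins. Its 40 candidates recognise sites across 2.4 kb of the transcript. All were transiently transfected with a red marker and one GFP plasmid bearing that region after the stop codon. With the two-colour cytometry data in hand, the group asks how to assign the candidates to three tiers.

Most people would sort the existing scores and cut the list into thirds. To see why that can misassign hairpins, consider how a score arises.

Green signal is approximately the product of delivery D, reporter brightness B and the fraction f of output that survives silencing, so G = D × B × f. The red signal R is proportional to D. For an empty-vector control on the same reporter, f equals one. Labelling that control with zero gives f = (G/G₀)/(R/R₀).

Delivery and brightness cancel, but anything that changes the reporter's response to a hairpin remains inside f. On inserts of 1.5–3 kb, f can be inflated, and it tends to rise with the site's distance from GFP. A strong hairpin with a remote site can therefore land in the intermediate tier, leaving two supposed doses nearly identical. That tier is probably the least secure, because inactive and exceptionally potent hairpins are likely to shift least.

The distance trend is too noisy to subtract, so the constructs themselves must change:

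1. Locate all sites and partition the regions containing them into native segments of about 400–650 bp. Keep sites near the GFP end, with a few dozen bases of context, and overlap segments at a shared site where possible.
2. Clone each segment by itself, sense-oriented, just after the GFP stop codon in a common backbone.
3. Transfect each hairpin with its segment's reporter and the red marker. Because B now varies, every segment needs its own empty-vector and non-targeting wells.
4. After 48 hours, express each colour as percent positive times geometric mean, and calculate knockdown as 100 × (1 − f).
5. Inspect knockdown against distance and compare overlaps. Remeasure doubtful sites closer to GFP, and regard differences below the overlap discrepancy as ties.
6. Assign tiers among hairpins with R/R₀ near one, calling those above about 75% strong.

Support for the segment size is thin, and the mechanism is unsettled. Use measured native beta-catenin mRNA for the final dosage axis.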